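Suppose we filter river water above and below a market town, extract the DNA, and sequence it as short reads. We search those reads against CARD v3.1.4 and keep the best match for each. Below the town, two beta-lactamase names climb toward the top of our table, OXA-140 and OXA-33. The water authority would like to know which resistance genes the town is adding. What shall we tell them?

Probably one gene, OXA-4. Both names on the screen belong to truncated copies of that allele, so its reads match several entries equally well and the software simply picks one. You discover this by aligning the winning references with their entire family and asking which full-length allele contains them exactly. Please resist answering OXA-1 just because it is the famous relative, since the alignment leads elsewhere. Merge the two labels, assemble the reads, and see whether the complete gene distinguishes OXA-4. Until it does, tell the authority "OXA-1 family, most likely OXA-4."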